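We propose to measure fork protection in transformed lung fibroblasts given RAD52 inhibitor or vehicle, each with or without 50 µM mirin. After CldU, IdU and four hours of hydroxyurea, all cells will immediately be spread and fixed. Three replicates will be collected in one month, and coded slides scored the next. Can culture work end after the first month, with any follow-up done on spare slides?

Review: Scorer bias is the familiar concern, and coding deals with it. The schedule, though, commits every sample to a method in which one surviving copy passes for two. Damage confined to a single copy then goes unrecorded.

RAD52 inhibition appears to cause just that kind of damage, with MRE11 removing one labelled strand of the reversed fork while the other stains from end to end. You could spend the second month measuring apparently protected forks, with spare slides that share the blind spot.

S1 nuclease uncovers the loss by digesting the remaining strand, but it is applied to permeabilised cells before spreading, so it must be booked into each harvest. Seed eight stalled dishes per replicate instead of four, plus unstalled controls. Allow about an extra hour for permeabilisation, washes and 30 minutes at 37°C with 20 U/mL S1 or buffer alone. Close the cultures only once all three replicates have usable digested and undigested slides.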